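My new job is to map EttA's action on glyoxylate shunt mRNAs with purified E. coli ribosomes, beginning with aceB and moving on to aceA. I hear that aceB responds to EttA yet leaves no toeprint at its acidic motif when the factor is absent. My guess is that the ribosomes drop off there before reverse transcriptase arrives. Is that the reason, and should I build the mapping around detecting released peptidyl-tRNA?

Drop-off could be the reason, and it has been reported for mgtL. But a pause too short or unstable to toeprint would leave the same empty lane, and the cause has not been settled. A release assay would stake the whole map on my guess.

What I can rely on is that ATPase-deficient EttA-EQ2 reveals the aceB site in purified reactions, while buffer and active EttA both miss it. That holds whichever explanation is right.

I will set up PURExpress ΔRibosome with 2 µM EttA-free ribosomes and 1 µM message, adding buffer, 5 µM EttA or 5 µM EQ2 for 15 minutes at 37 °C. Since EQ2 also holds ribosomes at the start codon, I need a retapamulin marker and the same three reactions on a version with both acidic residues converted to Asn or Gln. Only a band lost on that version belongs to the motif.

For aceA, I will first look for an early pair and a reporter response. The release assay can wait, and I will map aceB with EQ2.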